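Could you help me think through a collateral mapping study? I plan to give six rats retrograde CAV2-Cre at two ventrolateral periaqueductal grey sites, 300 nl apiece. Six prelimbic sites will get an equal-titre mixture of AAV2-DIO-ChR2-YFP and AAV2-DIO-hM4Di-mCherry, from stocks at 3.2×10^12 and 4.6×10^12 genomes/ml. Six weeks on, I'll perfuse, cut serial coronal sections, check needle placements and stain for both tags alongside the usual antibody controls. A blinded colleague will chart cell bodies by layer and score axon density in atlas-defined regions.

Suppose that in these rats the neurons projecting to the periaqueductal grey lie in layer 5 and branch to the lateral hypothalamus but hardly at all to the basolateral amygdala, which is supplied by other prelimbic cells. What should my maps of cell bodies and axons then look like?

Cre-dependent tracing was developed largely in mouse driver lines. It relies on Cre being confined to the intended cells, the inverted cassette staying silent elsewhere, and the label reaching distant axons. In these rats, CAV2 supplies the restriction by entering terminals in the periaqueductal grey and travelling retrogradely without onward synaptic spread. Recombination works equally well in rat neurons, and six weeks is adequate for membrane-bound ChR2-YFP to label long branches.

Silence without Cre is the property most worth examining. DIO stocks can contain rare recombined genomes, and immunostaining amplifies weak expression. To create a false amygdala projection, however, leak would have to label many amygdala-projecting neurons strongly enough to reveal their distant axons. Mixing gives roughly 1.9×10^12 genomes/ml of each vector, a moderate titre for AAV2. Occasional faint cell bodies are plausible, but a dense terminal field is unlikely. Antibody controls do not measure leak, although an injection without Cre would.

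Passing fibres could also inflate the hypothalamic score, since descending axons travel nearby. The stipulated branches should be distinguishable as fine, varicose arbors.

The maps should therefore show pyramidal cell bodies concentrated in prelimbic layer 5, mainly ipsilateral to the CAV2 injection if it is unilateral, with many carrying both tags. Axons should be evident in the ventrolateral periaqueductal grey and lateral hypothalamus, usually more clearly with YFP. The basolateral amygdala should contain few or none, because the prelimbic cells supplying it lack Cre.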